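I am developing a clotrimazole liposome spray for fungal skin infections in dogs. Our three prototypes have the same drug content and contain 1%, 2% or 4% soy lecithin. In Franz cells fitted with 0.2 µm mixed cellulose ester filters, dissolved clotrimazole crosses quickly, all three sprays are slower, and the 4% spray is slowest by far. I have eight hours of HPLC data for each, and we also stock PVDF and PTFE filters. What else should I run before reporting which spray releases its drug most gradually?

Find out whether the 4% spray stays slowest when you change the filter. Liposomes can associate with a filter and hold drug back, particularly at high lipid content. Dissolved clotrimazole cannot reveal this, and its lead over the sprays may be partly the filter's doing.

Run all three sprays and a solution matched for solvent and concentration on each material. Use equal pore sizes, filters presoaked in receptor medium and about six cells per combination.

Plot cumulative release per area, corrected for sampling, against the square root of time. The straight portion's slope is the rate, and its horizontal intercept squared is the lag. Afterward, cut up each filter, sonicate it in ethanol for 15 minutes and assay the clotrimazole.

For each spray, calculate rate ratios between filters, with confidence intervals. If these shift with lecithin content beyond replicate scatter, a filter is shaping your result. Discard any material that combines slower release, longer lag and higher retention. Before trusting a faster filter, assay the receptor for lipid, since escaped or broken liposomes could inflate its rates.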